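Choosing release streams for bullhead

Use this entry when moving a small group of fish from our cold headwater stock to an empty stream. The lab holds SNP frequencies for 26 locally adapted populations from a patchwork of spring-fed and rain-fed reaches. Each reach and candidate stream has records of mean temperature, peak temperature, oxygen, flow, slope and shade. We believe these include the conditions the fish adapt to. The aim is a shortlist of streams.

1. Standardize the six variables and reuse that scaling for candidates, so that differences are comparable.
2. Retain every SNP passing quality and frequency filters, because picking outliers offers no dependable gain. Set K from a genetic PCA to account for population structure.
3. Fit a separate latent factor mixed model for each variable: `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` in LEA, with frequencies Y and environments X. This step matters most. Our variables overlap, and fitting them together on so few populations can give coefficients noisy enough that simple environmental distance predicts better. We accept some double-counting in return for steadier estimates.
4. Join the six vectors as columns of one matrix B, which preserves cross-variable terms in the next step.
5. Compute the geometric genomic offset, dᵀBᵀBd/L, for L SNPs and stock-to-stream differences d. Shortlist the lowest values, since they indicate the least mismatch. They are not survival probabilities.
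6. Recalculate without each population in turn, and compare against squared Euclidean distance and a joint fit of leading environmental principal components. Flag disagreements, because the benefit of step 3 is unconfirmed for real releases.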